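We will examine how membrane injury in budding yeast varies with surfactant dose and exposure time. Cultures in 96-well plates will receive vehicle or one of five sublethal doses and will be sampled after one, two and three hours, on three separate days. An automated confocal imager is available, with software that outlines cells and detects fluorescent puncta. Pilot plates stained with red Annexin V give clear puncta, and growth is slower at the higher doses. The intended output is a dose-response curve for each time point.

**Primary outcome.** Only Annexin V puncta outside bud scars will count. Scars expose phosphatidylserine in untreated yeast, and around half of growing cells bear one, so unrestricted detection could label tens of percent as injured. Vehicle subtraction is inadequate because doses that slow growth may shift the proportion of mothers, and new wounds on already stained cells would go uncounted.

**Acquisition.** Samples will be digested at room temperature for 60–90 minutes with about 50 µg/ml Zymolyase 100T in buffered 1.2 M sorbitol, with the time tuned to admit the probe while preserving scars. They will receive red Annexin V for 20 minutes and then Calcofluor white. Stacks will span whole cells in both channels.

**Classification.** The software will divide chitin features by shape. Puncta on rings will be removed as scars. Puncta on solid spots will be retained, since chitin also builds up at wounds. A mask based on Calcofluor intensity alone would erase them. Lysed and uniformly stained cells will form a separate category.

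**Calculation.** Each well will yield 100 × (cells with at least one punctum outside scars) / (all cells scored). We will plot this against dose alongside time-matched vehicle, with days as replicates.

**Validation.** Scar staining has limited support, all from digested cells. A blinded reader will measure its frequency in our strain and verify that vehicle puncta fall mainly on rings and induced puncta on spots.

**Permeability.** Undigested cells will spend 15 minutes in DAPI medium with no addition, surfactant, 20 mM EGTA, or both. Surfactant alone may reveal only a small minority of wounded cells, because calcium-dependent resealing appears to outpace dye entry. High uptake confined to the combination will support transient wounding, although possible sensitization by EGTA prevents reading it as an exact rate.

**Reporting.** Curves will describe phosphatidylserine exposure outside scars, with no claim about cumulative injury.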